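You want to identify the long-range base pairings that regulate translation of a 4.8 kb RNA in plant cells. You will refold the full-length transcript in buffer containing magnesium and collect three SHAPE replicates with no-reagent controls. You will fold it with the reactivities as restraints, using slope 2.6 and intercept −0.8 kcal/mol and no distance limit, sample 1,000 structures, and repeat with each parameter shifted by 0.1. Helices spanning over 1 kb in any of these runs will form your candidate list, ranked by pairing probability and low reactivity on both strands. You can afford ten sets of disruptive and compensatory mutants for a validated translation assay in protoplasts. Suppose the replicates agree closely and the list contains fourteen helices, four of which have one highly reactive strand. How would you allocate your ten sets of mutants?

Fourteen candidates minus four doubtful ones would fit my budget exactly, but that is useful only if the regulatory pairings are on the list. Close replicates make noise a small concern, and the no-reagent controls account for background from reverse transcription. Using the full transcript without a distance limit also avoids excluding partners simply for being far apart.

Low SHAPE reactivity, however, tells me that a nucleotide is constrained, without identifying a partner. Two stretches held in separate local hairpins can look just as quiet as two paired with each other. The program supplies the partners, and its predictions are least dependable over long distances. Shifting the parameters by 0.1 explores nearly the same model, so agreement among those runs offers little independent support.

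What could every run miss? Standard folding and sampling exclude crossing pairs, so a contact between two hairpin loops cannot appear alongside both hairpins. Such contacts are a well-established way for plant viral RNAs to bring a distant translation enhancer to the 5′ end. A pairing that forms only briefly, or needs proteins, could also be mostly open in buffer, and its reactivity would then count against it. The four reactive candidates are thus doubtful as stable helices in my tube, but remain possible in cells.

If I spent everything on the ten quiet helices, I could obtain ten sound experimental answers and never test the main regulatory contact. Compensatory mutants can expose a false candidate, but they cannot reveal an omitted one. I consider that risk substantial, although I cannot quantify it.

Before ordering anything, I would search separately for distant complementary stretches, allowing crossing pairs and favoring loops, untranslated regions and conservation in any related sequences. Five sets would go to the best listed helices and three to the best new candidates. The last two would wait for those results, with the reactive four still eligible. The exact split is a judgment, and I would claim only those pairings whose disruption changes translation and whose restoration rescues it.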